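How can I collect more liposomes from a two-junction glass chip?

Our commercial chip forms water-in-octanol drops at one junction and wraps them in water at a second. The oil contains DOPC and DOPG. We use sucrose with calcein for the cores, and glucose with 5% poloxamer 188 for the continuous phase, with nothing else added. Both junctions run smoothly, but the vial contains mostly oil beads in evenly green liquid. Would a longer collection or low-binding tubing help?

Collecting longer will probably just give you more oil. Green liquid with few liposomes suggests that the cores are spilling as the octanol withdraws. Poloxamer at 5% can cause this in mixtures lacking glycerol, possibly through uneven interfacial tension. Because it happens after droplet formation, having two junctions offers no obvious protection.

It is not universal, though. Some groups get good vesicles at 5%, others get almost none, and the difference is unexplained. Add a fluorescent lipid and examine a few microliters directly from the outlet. If calcein-filled rings are already scarce there, the tubing is unlikely to be responsible.

In that case, lower the poloxamer to 0.1% w/v outside, use 0.02% inside, and recount. You may then see intact cores wearing oil caps, which means separation has stalled. For salt-free solutions like yours, aim for about 1 mm/s with a droplet diameter around 1.2 times the channel height. You can also increase lipid or charge, starting with 25 mg/mL of 2:1 DOPG:DOPC, or finish with a one-minute spin at 2,000 × g. These values come from a single system, so confirm them on your chip.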